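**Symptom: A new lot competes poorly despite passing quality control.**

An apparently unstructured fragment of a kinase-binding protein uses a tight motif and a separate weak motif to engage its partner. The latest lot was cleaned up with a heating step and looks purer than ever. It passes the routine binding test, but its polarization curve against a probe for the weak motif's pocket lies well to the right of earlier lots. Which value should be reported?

Base the reported value on material that has never been denatured. A sequence without a predicted domain can still contain structure that presents two motifs together, and cooling may not bring it back. The routine test mostly reflects the tight motif, so it can pass a badly impaired lot.

Make a reference batch by cold lysozyme lysis and native affinity purification, keeping heat, urea and guanidine out through storage. Prepare weak-motif deletion and inactive-anchor controls alongside it. Using one partner batch with a freshly measured probe affinity, fit competition constants for the reference and the heated lot. Measure their overall dissociation constants without washing.

With well-coordinated motifs, the two constants should be similar. If heating weakens competition much more than overall binding, remove that step, after checking by intact mass that no motif was clipped off. Similar losses in both assays suggest less active protein instead.

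The effect has not been established across many proteins, so rely on your own comparison, and add pocket competition to lot testing.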